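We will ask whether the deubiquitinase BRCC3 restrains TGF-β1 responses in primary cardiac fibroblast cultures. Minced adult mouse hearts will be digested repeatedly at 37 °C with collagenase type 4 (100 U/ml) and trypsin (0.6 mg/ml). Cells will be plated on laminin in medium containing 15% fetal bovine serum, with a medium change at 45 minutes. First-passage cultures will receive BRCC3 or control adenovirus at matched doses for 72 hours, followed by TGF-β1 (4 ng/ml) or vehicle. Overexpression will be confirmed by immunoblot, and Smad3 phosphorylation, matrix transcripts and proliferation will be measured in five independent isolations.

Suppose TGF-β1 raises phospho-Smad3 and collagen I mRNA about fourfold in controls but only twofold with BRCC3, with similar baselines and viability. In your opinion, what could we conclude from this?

The 45-minute medium change determines which cells are being studied. Fibroblasts attach quickly, while most myocytes and many endothelial cells are washed away. Some macrophages and endothelial cells will remain, but expansion in 15% serum and a passage both favour fibroblasts. To explain the result, those residual cells would have to supply about half the stimulated signal, which is implausible for collagen I, since they make very little compared with fibroblasts. Some myofibroblast activation is usual in culture, but a fourfold induction shows that the cells remain responsive. Both viruses are also applied to the same isolations, so starting composition is shared.

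The result would support the conclusion that BRCC3 overexpression dampens TGF-β1 signalling and collagen I transcript induction in cultured cardiac fibroblasts. Matched viral doses and similar baselines and viability argue against an effect of infection or toxicity. Reduced phospho-Smad3 points to action at or upstream of Smad3 activation, or on turnover of its phosphorylated form. Extending the claim to endogenous BRCC3 or its deubiquitinase activity would take knockdown or a catalytically inactive mutant, respectively.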